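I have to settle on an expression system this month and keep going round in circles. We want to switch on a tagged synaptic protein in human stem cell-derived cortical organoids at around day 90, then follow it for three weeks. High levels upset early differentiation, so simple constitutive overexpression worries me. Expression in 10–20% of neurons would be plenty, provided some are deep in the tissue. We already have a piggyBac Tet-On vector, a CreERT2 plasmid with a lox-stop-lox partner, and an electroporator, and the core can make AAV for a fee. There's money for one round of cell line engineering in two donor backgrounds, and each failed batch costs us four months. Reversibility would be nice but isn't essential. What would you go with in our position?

I would use CreERT2 with the lox-stop-lox construct, knocked into a safe harbour such as AAVS1. Tet-On often silences during long neural differentiations, and you might only discover that at day 90. Cre gives up reversibility, but 4-hydroxytamoxifen reaches deep tissue and partial recombination suits your 10–20% target.

Drive both parts with CAG, since CMV silences readily, and put one on each AAVS1 allele with different selection markers so that a single engineering round suffices. CAG can overload synapses and will also express in glia, so use human synapsin for the tagged protein if either matters, accepting a weaker signal.

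- Before engineering, transfect the plasmids into HEK293 cells to check the switch and the tag.
- Bank two or three clones per donor with verified junctions and normal karyotypes. Reject any that recombine without drug, because leak accumulates over three months.
- Induce a few organoids at days 30 and 60 to catch failure early, and stagger batches by a few weeks.
- Use those pilots to compare 0.1, 0.3 and 1 µM 4-hydroxytamoxifen for 24 to 48 hours, scoring sections a week later. Dose mainly sets how many cells switch on, while the promoter sets the level per cell.
- Keep vehicle controls and drug-treated parental organoids, and check synaptic localisation against an endogenous marker.

This design also has a built-in rescue, because AAV-Cre can activate the same line if CreERT2 disappoints.

The best alternative is AAV carrying synapsin-driven tagged protein, provided the cassette fits within about 4.7 kb. It needs no engineering, but bath application mostly labels the surface and expression takes one to two weeks to build. I would choose it if you can microinject or use sliced organoids, and any spare older organoids would let you test it now. Electroporation mainly reaches progenitors near the injection site, and I would only pick Tet-On if switching off became essential.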